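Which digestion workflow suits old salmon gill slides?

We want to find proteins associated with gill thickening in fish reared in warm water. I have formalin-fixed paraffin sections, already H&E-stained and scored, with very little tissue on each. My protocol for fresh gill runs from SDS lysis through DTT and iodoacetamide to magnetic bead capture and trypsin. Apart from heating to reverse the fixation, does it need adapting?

Capture and wash your proteins on the beads first, and reduce and alkylate afterwards. Your fresh-gill order can sacrifice as much as 80% of the peptide from H&E material. The likely, though unconfirmed, cause is eosin, and early washing gets recovery back near the unstained level.

Do the heating in 2% SDS with 300 mM Tris, pH 8, without DTT or iodoacetamide. Mix the clarified extract with a tenfold mass of SP3 beads over protein and 2.5 volumes of acetonitrile for 10 minutes. Rinse twice in 70% ethanol and once in acetonitrile.

Now suspend the beads in 80 µL of 50 mM ammonium bicarbonate. Use 10 mM DTT at 50 °C, then 20 mM iodoacetamide at 22 °C in darkness, for 45 minutes each. Digest with trypsin, and clean the peptides to remove leftover SDS.

I am extrapolating from limited human brain evidence. To check it in gill, put equal amounts of spare stained and unstained tissue through each order and run a fluorescent peptide assay. Identification counts at equal loading will miss the difference.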